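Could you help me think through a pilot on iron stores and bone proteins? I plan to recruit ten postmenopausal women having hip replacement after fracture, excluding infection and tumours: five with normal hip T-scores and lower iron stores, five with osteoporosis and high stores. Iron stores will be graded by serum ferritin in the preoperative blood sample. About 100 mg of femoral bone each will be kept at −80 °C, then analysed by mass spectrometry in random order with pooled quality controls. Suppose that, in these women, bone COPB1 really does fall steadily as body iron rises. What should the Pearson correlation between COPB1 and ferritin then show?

Let's draw the chain: body iron rises, COPB1 falls by assumption, and ferritin stands in for iron. We then need to ask whether ferritin keeps these women in roughly the right order.

Ferritin is an acute-phase protein, and our samples follow a fracture. As a rough estimate, injury might raise it by tens of percent, up to about twofold over several days. However, everyone has a fracture, and a shared proportional rise leaves Pearson's r unchanged. To erase the relationship, differences in inflammation would have to swamp the differences in stores. With infection and tumours excluded, and groups whose ferritin can readily differ severalfold, we should expect some scatter and swapped neighbours, with the overall trend surviving. Drawing blood soon after admission and recording CRP and time since fracture would help identify exceptions.

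We have also paired high iron with osteoporosis, so the plot may form two clusters. That does not undo the assumed relationship, but it means the pilot alone could not distinguish an iron effect from a difference associated with osteoporosis.

So we should see a negative Pearson correlation, with lower COPB1 at higher ferritin. It will fall short of −1, and its size depends on how large the decline is relative to measurement noise. With ten women, r must be below about −0.63 to reach two-sided significance at 0.05, so a real trend could miss that threshold. We should plot the points by group and consider log ferritin if the values are skewed.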